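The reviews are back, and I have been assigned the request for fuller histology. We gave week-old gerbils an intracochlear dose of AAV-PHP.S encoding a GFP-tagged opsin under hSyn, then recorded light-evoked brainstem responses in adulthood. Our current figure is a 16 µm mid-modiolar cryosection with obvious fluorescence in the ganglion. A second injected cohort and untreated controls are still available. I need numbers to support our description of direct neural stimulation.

Counting more ganglion profiles would leave the real gap open. Our promoter does not guarantee neuronal expression, and after injection at this age the majority of inner hair cells may carry opsin. Our figure crosses their row at only a few points, so it says little about them.

I want the row lying within the section, next to the neurons it connects to. That means decalcified cochleae cut on the vibratome at 220 µm, perpendicular to the modiolus. I will identify hair cells by calretinin and position, neurons by parvalbumin, and opsin by anti-GFP. In cleared slices from every turn, I will measure total and positive densities of each against untreated controls, accepting hair cells whose signal is over two standard deviations above mean non-neural background.

I must also reserve some injected animals for kanamycin ablation of inner hair cells. If optical thresholds and amplitudes hold up without them, neurons are probably the main source. Latencies may differ. Support for that expectation is thin and comes from adults, so we need our own recordings.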